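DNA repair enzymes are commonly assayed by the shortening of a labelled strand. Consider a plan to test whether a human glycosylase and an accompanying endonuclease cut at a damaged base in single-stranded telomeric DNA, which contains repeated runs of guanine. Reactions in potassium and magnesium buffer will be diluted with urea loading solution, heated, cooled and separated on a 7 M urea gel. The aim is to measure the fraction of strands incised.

This substrate may imitate its own product. In salty samples, certain guanine-rich strands fold within minutes of cooling and migrate fast through 7 M urea. The structure is probably a quadruplex, but the precautions are the same whatever its shape. Add EDTA, precipitate with ethanol and dissolve the DNA in salt-free urea buffer. Hold it at 90 °C for five minutes, then load without delay, since earlier heating gives no lasting protection. Put different labels on either side of the lesion, and count the band as incision once both fragments are detected.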